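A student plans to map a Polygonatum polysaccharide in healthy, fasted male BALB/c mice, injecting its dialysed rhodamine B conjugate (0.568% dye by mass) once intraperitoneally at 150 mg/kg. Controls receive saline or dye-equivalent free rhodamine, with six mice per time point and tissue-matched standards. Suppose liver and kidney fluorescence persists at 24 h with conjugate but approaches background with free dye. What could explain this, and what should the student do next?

The likeliest explanation is that attachment to the polysaccharide carries the dye into liver and kidney and keeps it there. The student should next establish whether the retained label is on intact chains or on fragments.

Free rhodamine is small and clears relatively quickly. A polysaccharide can be endocytosed by Kupffer and sinusoidal endothelial cells, while chains small enough to be filtered can be taken up by proximal tubules. Slower absorption from the peritoneum may also prolong the signal. Unbound dye contaminating the dose is a poor explanation, because the control received the entire dye equivalent, about 0.85 mg/kg, and its signal faded. Saline controls and tissue-matched standards account for autofluorescence and quenching.

Fluorescence does not reveal chain length, however, and labelled fragments can remain in lysosomes. The student should run extracts of perfused 24 h organs on size-exclusion chromatography with fluorescence detection, alongside blank extracts spiked with conjugate or free dye. Tissue sections would then identify the cells involved, and sampling at 48–72 h would show how long retention lasts.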